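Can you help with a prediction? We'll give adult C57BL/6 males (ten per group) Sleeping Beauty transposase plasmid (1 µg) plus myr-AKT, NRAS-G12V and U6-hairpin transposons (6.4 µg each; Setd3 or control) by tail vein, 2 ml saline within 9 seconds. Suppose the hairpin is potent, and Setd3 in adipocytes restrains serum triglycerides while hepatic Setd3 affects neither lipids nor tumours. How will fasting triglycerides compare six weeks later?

I need to work out which cells actually receive the hairpin. Pushing 2 ml into a mouse within seconds overloads the right heart and drives fluid back through the hepatic veins. The method relies on the liver's direct exposure to that pressure and on its fenestrated sinusoids, which let DNA reach briefly permeabilised hepatocytes. Fat has continuous capillaries and receives no comparable surge, and naked plasmid left in the blood is rapidly degraded.

Could the hairpin silence adipocyte Setd3 anyway? U6 would work there, but raising triglycerides would require lasting knockdown in a substantial share of the body's fat. Expression outside the liver is typically orders of magnitude lower, and potency cannot help in cells that lack the construct. Transposition fixes it in the cells that took it up, and small RNA exported from the liver is very unlikely to reach a silencing dose in fat.

I also wonder about the oncogenes. AKT drives hepatic lipogenesis, and with NRAS it can produce a heavy tumour burden by six weeks, so triglycerides may be abnormal and variable, and some mice may reach humane endpoints early. But both groups get the same oncogenes, and hepatic Setd3 is assumed to affect neither tumours nor lipids, so this should not separate them.

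I predict similar fasting triglycerides in the Setd3 and control groups, because adipocyte Setd3 will remain essentially intact. That result would say nothing against its role in fat, which would need an adipocyte-directed manipulation such as Adipoq-Cre deletion.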